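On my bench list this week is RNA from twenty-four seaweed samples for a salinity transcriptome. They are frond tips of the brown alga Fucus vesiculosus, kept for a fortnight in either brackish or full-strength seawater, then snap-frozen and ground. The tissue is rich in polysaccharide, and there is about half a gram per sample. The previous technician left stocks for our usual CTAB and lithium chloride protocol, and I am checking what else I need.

Is CTAB being used here just because there is polysaccharide? That habit costs most of the RNA in agar-producing reds, which do better with quick guanidine lysis and a column. Fucus is a brown, however, and its phenolics and viscous alginate are just what tends to defeat columns. The usual protocol is the right choice.

I'll lyse 150–200 mg in CTAB buffer, extract with chloroform without phenol, precipitate with lithium chloride and treat with DNase. After the routine triplicate check of yield and integrity, I'll process the full set.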